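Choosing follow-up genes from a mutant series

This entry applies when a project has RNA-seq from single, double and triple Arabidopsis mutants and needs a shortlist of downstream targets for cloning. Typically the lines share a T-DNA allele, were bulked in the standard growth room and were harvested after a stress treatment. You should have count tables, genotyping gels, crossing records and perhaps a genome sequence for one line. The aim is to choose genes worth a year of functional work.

Establish the structure around the shared insertion in every line before ranking genes. A neighbouring duplication in just one line can raise the expression of many genes and alter others downstream, filling the shortlist with false targets.

1. Find each line's founding plant and retrieve the seed generation used for RNA. Plants from one homozygous stock can transmit different structures, and structure might also change during breeding.
2. Generate long reads and a separate locus assembly for every line. This is the essential step, because matching gels, normal growth-room appearance and a relative's clean sequence are all compatible with a large rearrangement.
3. Graph genomic read depth across several hundred kilobases of each flank, scaled to the genome-wide median. Read 1 as normal, 1.5 as a heterozygous duplication and 2 as a homozygous one. Depth exposes duplications too long for reads to span, while split reads establish their boundaries and direction.
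4. Assay any breakpoint in individuals from each line and the parental stock to learn who carries it. The chance of detection is 1 − (1 − p)^n, so a type at frequency p = 0.05 needs n = 59 random plants for about 95%.
5. Stress the parental stock and record plants separately. Discrete responses suggest variation that bulking conditions concealed.
6. Reconstruct the key genotype with an independent allele of the shared gene, since changing only the partner allele can retain the rearrangement. Retest the phenotype and candidates, and check whether either cosegregates with a variant.
7. Shortlist genes that respond across independent alleles. A block of upregulated neighbours supports a dosage effect but does not reveal which gene causes the phenotype.

Label unexamined lines "homozygous for the insertion, flanking structure undetermined". The basis for this precaution is a single locus, so only these checks can tell you whether your series is affected.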